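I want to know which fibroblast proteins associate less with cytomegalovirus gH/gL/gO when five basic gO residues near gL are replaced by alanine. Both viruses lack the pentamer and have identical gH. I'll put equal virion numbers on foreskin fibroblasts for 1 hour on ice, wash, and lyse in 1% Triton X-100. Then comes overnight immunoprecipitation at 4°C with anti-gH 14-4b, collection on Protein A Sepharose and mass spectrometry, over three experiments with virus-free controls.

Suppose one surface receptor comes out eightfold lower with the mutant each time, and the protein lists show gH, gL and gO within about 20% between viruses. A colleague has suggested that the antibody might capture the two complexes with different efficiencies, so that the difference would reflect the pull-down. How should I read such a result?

If this result were misleading, the fault would have to lie somewhere that virus-free samples cannot reveal, and antibody capture is a fair candidate. To explain the receptor difference, though, the antibody would have to recover roughly eightfold less mutant complex. You measure that recovery directly, and gH, gL and gO agree within about 20%. Normalising to them leaves a reduction of roughly six- to tenfold. The matched gO is especially useful, because it shows that you have not simply recovered gH/gL lacking gO. The antibody also recognises gH, which is identical in both viruses. It would have to reject only the receptor-bound mutant complex while capturing the free one normally, which is a contrived explanation.

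The step your controls see least well is the overnight incubation in detergent. Complexes can dissociate there, or meet proteins that they never encountered at the cell surface. A modestly faster dissociation rate could thus become a large difference in recovery. That could well affect the size of the effect, but it would still reflect a weaker association caused by the mutation. It limits what you can say about affinity or occupancy on intact cells without reversing your finding.

Removing basic residues might also reduce attachment to heparan sulfate, leaving fewer virions after washing. An eightfold shortfall should then appear in the recovered viral proteins too, unless the antibody was saturated, and it does not.

I would read the result as a real reduction in that receptor's association with mutant gH/gL/gO, provided it is enriched over the virus-free background. Unequal capture does not account for it. Report the receptor signal normalised to gO, and conclude that the five residues contribute to the association, either directly or through local structure. Showing direct contact or measuring the affinity change would take a binding assay with purified proteins.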